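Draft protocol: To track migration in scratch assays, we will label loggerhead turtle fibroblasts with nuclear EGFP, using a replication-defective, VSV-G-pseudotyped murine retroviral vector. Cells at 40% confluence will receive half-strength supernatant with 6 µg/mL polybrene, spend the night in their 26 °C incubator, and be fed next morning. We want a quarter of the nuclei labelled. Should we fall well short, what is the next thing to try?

Comments: One incubator setting is serving two biological parties here, and it was picked for only one of them. Machinery borrowed from a warm-bodied host may work poorly in the cool, even while the recipient thrives.

Your vector comes from a mouse virus, and it transduces these fibroblasts poorly at 26 °C, probably because enzymes such as integrase need mammalian warmth. Sparse labelling could therefore persuade you to concentrate or discard a perfectly good stock.

Choose the infection temperature separately from the growth temperature. Loggerhead fibroblasts tolerate a night at 37 °C, and roughly a third may then be labelled, although that figure rests on thin evidence. Working at biosafety level 2:

1. At 40% confluence, add 2 mL per well of a six-well plate, keeping your supernatant dilution and polybrene unchanged.
2. Incubate at 37 °C in humidified 5% CO₂ for 12–20 hours.
3. Replace the inoculum with 2 mL of fresh medium, and return the cells to 26 °C.
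4. Count green nuclei at three days and again at five to seven, before setting up the scratches.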